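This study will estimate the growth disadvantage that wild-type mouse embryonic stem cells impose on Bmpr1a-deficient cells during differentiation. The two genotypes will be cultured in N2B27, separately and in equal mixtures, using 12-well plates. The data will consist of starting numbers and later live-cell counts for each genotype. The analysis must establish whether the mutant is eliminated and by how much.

Primary condition. Mixed wells will receive 40,000 cells per genotype, and monocultures will receive 80,000 cells. A single densely seeded condition would be inadequate, because crowding weakens elimination in this pairing and could produce a false negative.

Outcome. Cultures will be fed daily and counted on days three and four. Mutant expansion is the final count divided by the number plated. The competition ratio is expansion in coculture divided by expansion in the density-matched monoculture, with values below one indicating elimination.

Sensitivity analysis. As findings on density are inconsistent across laboratories, the ratio will be measured in triplicate at 40,000, 80,000, 160,000 and 320,000 total cells. Any trend will be reported without assigning a cause. Proline depletion and signals from crowded cells are both possible, and these counts cannot distinguish them.

Decision rules. Ratios near one throughout will prompt checks of differentiation, medium and a known loser. Consistently low or falling ratios will justify retaining a working density. Rising ratios will lead us to use a lower density with healthy monocultures for all subsequent experiments.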